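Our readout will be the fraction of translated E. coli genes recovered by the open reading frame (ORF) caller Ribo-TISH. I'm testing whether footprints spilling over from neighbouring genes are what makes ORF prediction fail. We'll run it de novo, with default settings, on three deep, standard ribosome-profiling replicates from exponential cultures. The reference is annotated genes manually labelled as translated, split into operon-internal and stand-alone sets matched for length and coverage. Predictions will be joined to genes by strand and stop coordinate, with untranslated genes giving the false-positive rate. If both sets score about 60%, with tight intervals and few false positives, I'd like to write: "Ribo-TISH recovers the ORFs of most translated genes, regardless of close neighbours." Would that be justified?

A translated gene has to produce footprints, have them turned into an ORF call, and have that call matched to your reference. Deep replicates and matching for length and coverage deal with unequal evidence at the first step. Few calls on untranslated genes would argue against indiscriminate calling at the second.

The call itself, though, has two ends. Once the frame is chosen, the sequence fixes the stop, but several in-frame start codons usually share it. Standard profiling does not trap initiating ribosomes, and E. coli footprints generally give blurred positional information, so Ribo-TISH has limited evidence for choosing among them. It could return the true ORF, a truncated one or an extended one. Joining by strand and stop coordinate scores all three as recovered.

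That matters for your question because footprints from an upstream neighbour land around the start of the next gene. They could favour a false extension, or obscure the frame signal so that an internal start wins, while leaving the stop unchanged. Both sets could therefore score 60% even if most stand-alone calls were exact and most operon-internal calls had the wrong start. Tight intervals would not reveal this, and neither would the false-positive rate, since these errors occur in genes that really are translated.

So the sentence would not yet be justified. The result would support "Ribo-TISH detects translation in about 60% of both operon-internal and stand-alone translated genes, matched by stop codon." To claim ORF recovery, rescore the existing predictions requiring both start and stop to match the annotation, using one call per stop chosen without reference to that annotation. Keep your sentence only if exact recovery also exceeds half and is similar in both sets.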